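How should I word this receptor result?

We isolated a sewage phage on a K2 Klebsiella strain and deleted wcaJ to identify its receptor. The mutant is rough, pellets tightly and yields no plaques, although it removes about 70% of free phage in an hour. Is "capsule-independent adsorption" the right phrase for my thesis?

Best answer: For now, write that the mutant adsorbs phage and residual capsular material has not been excluded. Rough mutants can keep very large polysaccharide and bind most of the input, while lookalikes bind almost nothing. Repeat the assay beside the wild type and another capsule gene deletion, sampling at 10 and 60 minutes. Compare extracts from equal cell numbers on an alcian blue gel. Your phrase gains support if binding persists where polymer is undetectable. Reports are mixed on whether wcaJ mutants retain any, so test yours.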